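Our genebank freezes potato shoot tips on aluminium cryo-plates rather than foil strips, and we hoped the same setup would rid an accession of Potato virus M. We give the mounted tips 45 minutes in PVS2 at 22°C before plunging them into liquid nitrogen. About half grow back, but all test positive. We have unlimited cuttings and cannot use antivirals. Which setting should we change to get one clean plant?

**Best answer:** Lengthen the PVS2 step until only about 3–5% of frozen tips make shoots. Whatever carries the tips, an exposure that protects them well probably protects infected cells too. Shorter or moderately longer exposures can cost shoots without removing the virus, and a long soak still needs the freeze.

Try 120, 135 and 150 minutes, scoring organized shoots rather than living tissue. Then freeze a few hundred tips at the chosen time, test every regenerant by RT-qPCR, and retest negatives after greenhouse growth. The evidence is thin, so calibrate on your own plates.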